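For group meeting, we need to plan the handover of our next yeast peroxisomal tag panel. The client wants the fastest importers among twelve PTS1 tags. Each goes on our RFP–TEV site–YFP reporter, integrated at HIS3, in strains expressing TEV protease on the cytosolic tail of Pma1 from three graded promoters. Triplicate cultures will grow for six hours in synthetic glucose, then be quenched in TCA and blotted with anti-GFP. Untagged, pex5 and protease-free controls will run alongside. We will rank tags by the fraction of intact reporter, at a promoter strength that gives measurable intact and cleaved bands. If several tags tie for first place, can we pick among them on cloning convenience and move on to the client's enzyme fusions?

We are measuring a race between import and cleavage, so a faster tag should get more reporter into the peroxisome before TEV reaches it. Could the protease get inside too and erase that protection? Anchoring it to Pma1 makes that unlikely. Cleavage after lysis would also scramble the ranking, but quenching in TCA should stop it. The untagged and pex5 controls tell us how much reporter survives without import, and the protease-free control reveals unrelated breakdown.

What about the cleaved YFP, which still carries its tag? It can enter peroxisomes, but it remains the smaller band, so we will not mistake it for intact reporter. Anti-GFP detects both species in one lane, which largely cancels loading differences, and the common integration site should keep expression similar. Tags might affect fragment stability somewhat, though we have no particular reason to expect that to reorder the leaders. Glucose keeps peroxisome capacity modest, but every tag faces the same conditions.

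A tie would be misleading if the best tags all escaped cleavage almost completely, since quite different import rates would then look alike. We already have three protease levels and will rank where both bands are measurable, so that ceiling should not be the explanation. A tie in that range probably means that any differences are smaller than our triplicates can resolve, and chasing them with a separate kinetic assay is unlikely to improve the client's choice.

The order could still shift on a real enzyme, whose folding, oligomerization or C-terminal structure may affect access to Pex5. More work on the fluorescent reporter would not settle that, whereas the fusions we are about to make will put the tag in its real context.

So we can run the panel as planned, hand over any tied leaders as indistinguishable in this assay, and take whichever is easiest to clone into the client's enzyme fusions.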